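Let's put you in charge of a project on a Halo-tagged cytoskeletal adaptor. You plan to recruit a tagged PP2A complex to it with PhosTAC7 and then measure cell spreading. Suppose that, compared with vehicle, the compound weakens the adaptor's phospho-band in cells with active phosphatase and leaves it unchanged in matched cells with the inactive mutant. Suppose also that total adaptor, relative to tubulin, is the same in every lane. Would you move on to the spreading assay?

The steady total is what an experienced eye goes to first. You have just as much adaptor after treatment as before, so the weaker band cannot be explained by missing protein.

Why look there? Because in U2OS cells with TFEB-Halo and dTAG-PPP2CA, this same compound makes the target dwindle as the dose increases, and so does HDPIC. Neither produces TFEB's dephosphorylation shift. Someone looking only at a phospho-blot could mistake that loss for success. For TFEB, you use bromoTAG and dTAG with BDPIC instead.

Now do the arithmetic for your adaptor. Divide phospho-signal by total target. The numerator falls and the denominator holds, so the phosphorylated fraction has gone down. Then ask what that fall requires. It needs PhosTAC7, and it disappears when the phosphatase is inactive, so it needs catalysis as well. Those are exactly the conditions for crediting the recruited enzyme.

You have no reason to reclone anything. Call it targeted dephosphorylation, keep Halo and PhosTAC7, and go and measure spreading.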